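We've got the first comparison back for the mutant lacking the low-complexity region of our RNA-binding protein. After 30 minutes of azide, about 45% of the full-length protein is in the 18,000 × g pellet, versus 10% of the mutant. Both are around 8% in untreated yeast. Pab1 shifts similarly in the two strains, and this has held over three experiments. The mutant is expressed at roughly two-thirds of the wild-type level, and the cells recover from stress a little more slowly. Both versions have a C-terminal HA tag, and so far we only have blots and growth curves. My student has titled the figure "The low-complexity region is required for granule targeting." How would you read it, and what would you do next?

I'd read this as good evidence that the region promotes stress-induced sedimentation, but the title goes further than the data. The shift from 8% to 45% is large and reproducible, and Pab1 argues against a general defect in the stress response. However, a pellet can contain aggregates and other large complexes as well as granules. For now, I'd use "The low-complexity region is required for azide-induced sedimentation."

The main alternative is expression. Condensation can have a sharp concentration threshold, so a one-third reduction could matter. The mutant might also enter granules but dissociate on lysis, even while Pab1 still pellets, or have lost RNA binding.

I'd proceed in this order:

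1. Image both strains before and after azide. Anti-HA immunofluorescence with Pab1-GFP uses your existing alleles, or you can add monomeric GFP with Pab1-mCherry for live imaging. Score about 100 cells per condition in three experiments, blind, measuring enrichment in Pab1 foci over cytoplasm. Diffuse mutant protein beside normal Pab1 foci supports a targeting defect, whereas normal recruitment points to loss during lysis. In that case, try crosslinking the cells before lysis (1% formaldehyde for an hour on ice, then 0.1 M glycine), which may retain weakly held protein. Compare with fixed untreated cells, since fixation can trap proteins nonspecifically.
2. Match expression and repeat the fractionation. Try an extra mutant copy on a CEN plasmid, or lower the wild type with a weaker promoter. If the difference persists at comparable levels, abundance isn't the explanation.
3. Add 100 µg/ml cycloheximide ten minutes before azide. This suppresses stress granule assembly, so reduced pelleting of the full-length protein would link your assay to granules.
4. If the defect holds, compare RNA binding by UV crosslinking and HA pulldown. Fusing the region alone to GFP would test the separate question of sufficiency.

Keep the slow recovery as a separate observation until you have tested it at matched expression, with an untagged wild type alongside. Also check whether the deletion removes a nuclear export or localisation signal, since nuclear retention would give the same blot. If imaging and matched expression agree, your student can have the title.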